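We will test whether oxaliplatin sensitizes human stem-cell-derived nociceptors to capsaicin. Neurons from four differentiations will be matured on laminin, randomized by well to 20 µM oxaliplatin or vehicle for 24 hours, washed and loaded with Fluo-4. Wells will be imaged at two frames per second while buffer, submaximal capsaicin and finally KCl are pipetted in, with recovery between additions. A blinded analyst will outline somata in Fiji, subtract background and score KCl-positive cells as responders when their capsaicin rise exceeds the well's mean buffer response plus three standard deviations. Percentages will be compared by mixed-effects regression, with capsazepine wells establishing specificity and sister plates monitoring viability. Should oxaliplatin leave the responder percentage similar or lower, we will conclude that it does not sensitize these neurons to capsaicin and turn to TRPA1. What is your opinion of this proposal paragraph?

The decision to drop capsaicin rests on what counts as a responder, so let's trace that threshold. Taking the buffer mean plus three standard deviations works well in quiet cells, where adding buffer measures noise unrelated to treatment. Nociceptors, however, can respond to the shear and small temperature changes caused by pipetting. Oxaliplatin can increase mechanical sensitivity, cold sensitivity and spontaneous firing, so the buffer response may itself be part of the drug's effect.

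Now we calculate a separate threshold in each well. If even a few treated neurons fire when buffer lands, both the mean and the standard deviation rise, and every cell in that well faces a higher bar. An unchanged or larger capsaicin response could then yield fewer responders. Mixed-effects regression cannot undo that classification, and capsazepine establishes TRPV1 involvement without showing that the thresholds are comparable.

The percentage has another limit. Stem-cell-derived cultures often express functional TRPV1 in only a subset of neurons. Submaximal capsaicin leaves room for larger responses, but if most of that subset already crosses the threshold, sensitization will barely change the count.

Other concerns are weaker. Sister plates should reveal substantial toxicity, and KCl restricts scoring to excitable cells. A single capsaicin challenge avoids desensitization from repeated dosing, while two frames per second is adequate for somatic calcium signals.

I am fairly confident that the paragraph risks a false negative, although we cannot yet know whether oxaliplatin alters buffer responses here. I would proceed with two changes. First, we should deliver solutions by gentle, continuous, temperature-matched perfusion, so that the addition itself is barely a stimulus. Second, we should base the decision on capsaicin response amplitudes across all KCl-positive cells, with buffer responses shown separately for each treatment, instead of on percentages from well-specific thresholds. We would turn to TRPA1 only if that comparison excludes a meaningful increase, and limit the conclusion to this dose and exposure.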